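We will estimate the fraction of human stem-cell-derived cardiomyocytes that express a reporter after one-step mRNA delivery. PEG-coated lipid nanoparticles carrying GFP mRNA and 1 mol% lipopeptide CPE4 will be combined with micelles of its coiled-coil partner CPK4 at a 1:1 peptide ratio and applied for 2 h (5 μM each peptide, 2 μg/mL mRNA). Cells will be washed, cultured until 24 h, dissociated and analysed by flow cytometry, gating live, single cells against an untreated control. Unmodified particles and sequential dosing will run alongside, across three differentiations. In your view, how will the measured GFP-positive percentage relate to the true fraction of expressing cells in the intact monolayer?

Your two numbers will diverge only if cells are misclassified or if expressing and non-expressing cells reach the cytometer at different rates.

Premixing deserves a thought, because CPK4 micelles could bridge CPE4 particles and cause clustering or fusion. That would change how many cells receive mRNA, but flow would still count the outcome correctly. Particles stuck to cells carry no fluorescent protein, so they cannot mimic expression, and harvesting the whole well averages out patchy delivery.

Selective loss is more relevant, since cardiomyocytes are fragile during dissociation and heavily dosed cells might be more so. The loss would have to be quite uneven, though. If 70% truly expressed GFP and their recovery were a fifth lower than that of negative cells, you would still measure about 65%. With a 2 h exposure followed by 22 h of recovery, I see little reason to expect a much larger imbalance.

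Cardiomyocyte autofluorescence can also hide the weakest expressers. However, GFP from mRNA is usually well developed at 24 h and stays inside intact cells during dissociation, so this should matter only if much of the population sits against the gate.

I would expect your measured percentage to track the true fraction of living, expressing cells closely, roughly within several percentage points and perhaps slightly low. You can report it as the percentage of live single cells with detectable GFP at 24 h and compare it directly across your delivery conditions.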